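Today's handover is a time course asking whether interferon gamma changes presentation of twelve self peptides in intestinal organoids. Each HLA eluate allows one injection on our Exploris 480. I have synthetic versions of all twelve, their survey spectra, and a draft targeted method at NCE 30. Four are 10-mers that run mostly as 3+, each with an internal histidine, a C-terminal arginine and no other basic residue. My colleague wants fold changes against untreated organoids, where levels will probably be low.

A fold change needs a denominator, so I cannot afford to lose the untreated signals through poor fragmentation. I should settle collision energies before spending any eluate.

Those four 10-mers look comfortably tryptic, but the ending tells me less than the total of arginines, lysines and histidines. Leaving out the N-terminal amine, that total is two. At 3+ they are overcharged, with one proton likely free to help break the backbone. My first guess is therefore the mid-teens, about half the draft setting. Their 2+ forms belong nearer 26 to 30, although there is too little evidence to treat a ten-unit drop as a rule.

Should I edge up into the twenties to get enough transitions? No, because five good fragments can already be strong at the lower energy. Driving off the remaining precursor could cost me the long ones.

To find the real values, I'll infuse the synthetics in pools with no shared isolation windows. Each charge state gets NCE 4 through 42 in two-unit increments, five scans apiece, in shuffled order. Beginning at 20 could hide the maximum altogether.

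I'll remove precursor-derived ions and fragments shorter than three residues, average the repeats, and rank what remains at every energy. The winner is the setting where the fifth strongest fragment has the most absolute signal, with a decline on either side. Gain is that signal over the fifth strongest at 30. I'll call it clear if it reaches 1.5 and a one-sided Welch's test gives p below 0.05. The other eight peptides get swept too, since they may also benefit.

Finally, I'll verify the dominant charges by LC-MS, save reference spectra at the selected energies, and lock those settings for the whole time course. Any baseline that remains undetectable will give me only a bound on the fold change.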